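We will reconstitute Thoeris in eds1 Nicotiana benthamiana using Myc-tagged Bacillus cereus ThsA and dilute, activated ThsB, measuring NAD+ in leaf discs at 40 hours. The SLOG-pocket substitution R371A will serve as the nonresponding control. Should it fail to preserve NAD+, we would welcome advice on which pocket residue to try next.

Review. Both the control and its fallback presume that a domain can lose one ability and keep the rest. Abilities built on the same structure often go together. In the fly receptor Robo3, replacing domains to prevent cleavage unexpectedly removes binding to a helper protein.

Here the unintended casualty is probably the SLOG domain's hold on the NADase. R371A depletes NAD+ and kills these leaves on its own. You could mistake this for residual sensing and waste months on other pocket substitutions, several of which also raise activity.

Before cloning more, test for gain of function. Omit ThsB and compare the mutant with wild type at similar protein levels, taking lower NAD+ as evidence of autoactivity. Rewrite the controls as catalytically dead ThsA N112A for enzyme activity, and wild-type ThsA plus catalytically dead ThsB for signal dependence.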